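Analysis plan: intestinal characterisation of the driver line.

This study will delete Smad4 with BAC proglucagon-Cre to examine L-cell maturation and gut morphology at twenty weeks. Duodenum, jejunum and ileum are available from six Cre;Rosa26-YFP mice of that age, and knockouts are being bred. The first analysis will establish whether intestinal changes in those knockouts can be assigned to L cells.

Lamina propria and epithelium will be co-primary compartments. The driver also marks hormone-negative villus mesenchyme that becomes detectable postnatally, so an endocrine-only assessment would exaggerate its selectivity. These cells appear capable of causing a phenotype, although support is limited to tumour suppressor loss.

Sections will be stained for YFP, GLP-1, vimentin and α-smooth muscle actin, the last two detecting different subsets of labelled stroma. To allow for clustering, confocal stacks will cover many villi per region, including proximal duodenum. Assignment will rest jointly on position, morphology and hormone staining, because some L cells contain vimentin.

Three outcomes will be reported by mouse and region. Coverage is YFP/GLP-1 double-positive cells divided by all GLP-1 cells. Specificity is double-positive cells divided by YFP cells from both compartments. Core involvement is villi with labelled stroma divided by villi examined.

Stromal labelling will trigger Smad4 expression and recombination assays on separated epithelial and stromal fractions. Tracing will be repeated in knockouts to detect expansion. If both fractions express Smad4, attribution to L cells will require confirmation with an epithelium-restricted driver.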